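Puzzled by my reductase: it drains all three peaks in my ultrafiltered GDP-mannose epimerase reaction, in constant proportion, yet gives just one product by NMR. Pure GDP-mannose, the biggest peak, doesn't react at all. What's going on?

Most likely your epimerase is still active in the filtrate. The reductase takes one minor epimer, the epimerase replenishes it from the other two, and the whole pool drains at its equilibrium ratio into one product. Pure GDP-mannose doesn't react because there is nothing to convert it into the real substrate. Traces of epimerase are enough, and can survive ultrafiltration whatever the nominal cutoff.

The quickest test is to spike fresh GDP-mannose into the filtrate without reductase and follow it for the full assay time. If the ratio moves back towards its old value, epimerase is present. Inactivate it by brief heating at neutral pH or solvent precipitation, since another filter may fail too. Then repeat the spike test and check that the sugars survived. The reductase should now drain only its own substrate peak, with matching product formation. Until then, don't assign substrates from shrinking peaks.

There is one catch. If this is GDP-mannose 3,5-epimerase, its three usual products have no keto group to reduce, so the reductase is probably capturing a keto intermediate released by the epimerase. In that case, removing the epimerase will stop consumption of all three peaks, and adding it back will restore it.

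If the spike doesn't epimerise, check whether the peaks interconvert without enzyme by collecting each and reinjecting it, and confirm by coinjection that the biggest really is GDP-mannose. Keto sugars can give several interconverting forms, including hydrates. Pure GDP-mannose with both enzymes makes a useful positive control, and may be your easiest preparative route.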